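Candida yeast can grow from a blood bottle whose Gram smear and follow-up Wayson smear both showed nothing. Changing the dye rescues many overlooked bacteria but few yeasts, possibly because scattered clumps never make it onto the slide.

Buying a second antibody can be just as unhelpful. Two products may light up the same strong, incorrect band on a blot, probably because they were raised against overlapping parts of the protein. Both backups appear to inherit the flaw they were meant to catch.

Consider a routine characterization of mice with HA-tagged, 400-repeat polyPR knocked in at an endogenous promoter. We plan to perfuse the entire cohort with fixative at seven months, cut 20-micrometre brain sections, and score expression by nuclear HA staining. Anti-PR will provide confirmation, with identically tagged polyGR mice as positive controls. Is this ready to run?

Notice that the confirming test uses the same preparation as the first. Anything that preparation fails to present is missed twice. Anti-PR is our Wayson stain, and fixed brain is our smear, so we risk scoring expressing mice as negative with no unfixed tissue left to correct us.

The nuclear expectation comes from short, overexpressed polyPR. The long form at endogenous levels can give no signal with either antibody, for reasons still unclear, and bright polyGR does not exclude this.

Revise the plan to reserve unfixed brains. Run quantitative RT-PCR on sequence that both alleles share, and a polyPR sandwich immunoassay on tissue sonicated in RIPA with 2% SDS. Include wild-type mice throughout. Then pilot the stains, and score localization only where they rise above wild type.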